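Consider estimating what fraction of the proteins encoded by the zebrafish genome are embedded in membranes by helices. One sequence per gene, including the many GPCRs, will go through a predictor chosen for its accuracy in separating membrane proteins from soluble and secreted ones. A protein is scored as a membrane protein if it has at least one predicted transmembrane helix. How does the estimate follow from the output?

Let protein i have h(i) true helices. The predictor misses m(i) and adds a(i) false ones, so it reports k(i) = h(i) − m(i) + a(i).

An exact count requires m(i) = a(i). Relatives can share errors, so a good general score need not carry over to a family. For human GPCRs, certain well-rated tools can get about half the counts wrong, although outcomes vary between labs. Work needing exact counts therefore calls for curated annotation, a consensus constrained by experiments, or a local test of several predictors on known family members.

Here, however, we keep only x(i), which is 1 when k(i) ≥ 1 and 0 otherwise. For N proteins, the estimate is

f = Σ x(i) / N.

A receptor given six, seven or eight helices contributes 1 in every case. Only errors between zero and nonzero change f, and those are the errors on which the tool was selected. Run the chosen predictor, count the positive proteins and divide by N.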